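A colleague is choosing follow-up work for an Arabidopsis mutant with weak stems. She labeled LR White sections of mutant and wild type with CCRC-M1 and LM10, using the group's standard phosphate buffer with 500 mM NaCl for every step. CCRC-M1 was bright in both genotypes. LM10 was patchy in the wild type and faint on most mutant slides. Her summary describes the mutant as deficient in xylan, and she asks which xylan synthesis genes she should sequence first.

The choice of genes should wait, because these slides do not establish a xylan deficiency. LM antibodies can bind inconsistently in the high salt used for CCRC antibodies, and the patchy wild type is a warning. Variable binding could have produced the apparent difference, however good CCRC-M1 looks.

She should repeat LM10 on separate slides, doing every wash and the anti-rat secondary dilution in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). CCRC-M1 needs no change. Because support for this adjustment is informal and LM10 might tolerate salt, she should run replicate adjacent sections of both genotypes at 500 mM alongside, matching lots, dilutions, times and exposure. Each buffer needs no-primary controls, and wild-type xylem supplies the positive tissue.

If both genotypes label equally well at 100 mM, these images give no reason to pursue xylan genes. If wild type is weak in both buffers, the antibodies need checking. If only the mutant remains faint at 100 mM, it has fewer accessible LM10 epitopes, and she should consider masking or altered substitution before concluding that it makes less xylan.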